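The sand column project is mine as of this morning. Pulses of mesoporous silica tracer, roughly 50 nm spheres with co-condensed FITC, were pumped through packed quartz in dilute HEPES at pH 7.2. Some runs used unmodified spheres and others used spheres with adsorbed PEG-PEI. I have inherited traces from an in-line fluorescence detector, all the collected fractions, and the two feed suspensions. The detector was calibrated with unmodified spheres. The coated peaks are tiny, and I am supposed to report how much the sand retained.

Cationic particles sticking to quartz makes a plausible story, but would I see tiny peaks even if nothing stuck? I could. PEG-PEI can leave this sort of tracer with only a fifth to a twentieth of its brightness, and for these spheres I should assume a twentieth. On the existing calibration, full breakthrough could pass for nearly complete capture.

My instinct says positive charge should push protons away and help fluorescein. But surface charge doesn't tell me what dye inside the silica experiences. The suggested mechanism is that PEI traps protons there. Neither that explanation nor the size of the drop is firmly established, so I need a measurement on our material.

I'll coat some spare tracer and carry a polymer-free portion through the same incubation and washes, saving the wash liquids to test for dye. With silica concentrations equal and one detector gain covering both, I get R = (coated − blank)/(unmodified − blank).

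The mass balance should come from the fractions:

1. I'll dilute each feed in particle-free column effluent, so each tracer has its own standards.
2. I'll make the fraction aliquots, standards and effluent blanks 1 M in NaOH, diluting all equally, and leave them rocking overnight in plastic tubes. That breaks down the silica and frees the dye into uniformly alkaline liquid.
3. I'll read them together offline, with excitation near 490 nm and emission near 520 nm.
4. I'll convert readings with (signal − blank)/slope, taking the slope from the right feed on a pre-digestion concentration basis.
5. I'll total concentration times fraction volume. The retained share is 1 − recovered mass/injected mass.

The two suspensions used for R get digested as well. If their ratio approaches 1, the dye was present but suppressed. If a gap survives, I'll look to the wash liquids for lost label.

A faint effluent signal could still be detached dye, so I won't claim that intact particles broke through on that alone.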